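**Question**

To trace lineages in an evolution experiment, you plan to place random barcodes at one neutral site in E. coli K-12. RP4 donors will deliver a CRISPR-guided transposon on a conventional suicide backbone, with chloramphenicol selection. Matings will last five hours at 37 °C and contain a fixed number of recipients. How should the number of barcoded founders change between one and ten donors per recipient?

**Model answer**

The design raises a single driving input tenfold and depends on the starting material tolerating it. Useful output often peaks and then falls, because the extra drive removes something needed later. For example, prolonging the first annealing in subtractive hybridization improves enrichment but can exhaust the single strands from which the library must form.

Here each founder needs both to receive DNA and to stay alive. Additional donors help with the first requirement and threaten the second. I would expect much less than a tenfold gain, and possibly a decline, leaving fewer lineages to follow. The tagged fraction of survivors could conceal this.

The specific cause is lethal zygosis. Conventional suicide vectors carry no entry exclusion, so recipients remain open to repeated, damaging matings. Expressing the RP4 gene trbK from the delivered DNA protects them and recovers more edited cells.

Because persistent trbK might affect fitness, I would compare a backbone copy, whose protection is unproven, with the tested position inside the transposon. I would run both and the original vector at each ratio in triplicate, measure survival against donor-free controls, and choose by unique barcodes per mating and acceptable fitness.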